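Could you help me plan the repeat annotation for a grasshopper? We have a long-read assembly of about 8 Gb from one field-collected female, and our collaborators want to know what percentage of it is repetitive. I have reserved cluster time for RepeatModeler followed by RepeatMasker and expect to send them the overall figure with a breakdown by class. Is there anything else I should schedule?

Schedule a standalone Tandem Repeats Finder (TRF) search too. It should be the default for a large long-read assembly.

The reason comes from the slug Deroceras laeve. In its long-read assembly, the two programs you name return a reasonable-looking total with barely any satellites, yet miss most tandem sequence. TRF adds more than a quarter of that assembly. It isn't established how far this extends to other species, so you need to measure the grasshopper's gain and cannot borrow the slug's as an adjustment.

Start with your library and RepeatMasker run, and retain the full interval output. Next, make a working copy of the assembly. Turning its interspersed repeats into Ns is a practical way to prevent their being counted a second time.

Search that copy with TRF, even if RepeatMasker's satellite figure is close to zero. No library is needed, but TRF only reports units up to the maximum period you specify. Write that value down with the other parameters.

Collapse overlapping hits into single intervals, because TRF can describe one array at several periods. Then combine them with the RepeatMasker intervals so that each base counts once:

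Total repeat percentage = 100 × length of the union ÷ assembly length.

Finally, set this against the coverage from RepeatMasker by itself, counting its simple and low-complexity annotations. The difference is what the tandem search contributes. If it is slight, your original workflow is adequate for this assembly. If it is large, the original figure would have given your collaborators quite a different picture.

Send them the combined percentage, the class breakdown with TRF's additional bases listed separately, and the parameters you used.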